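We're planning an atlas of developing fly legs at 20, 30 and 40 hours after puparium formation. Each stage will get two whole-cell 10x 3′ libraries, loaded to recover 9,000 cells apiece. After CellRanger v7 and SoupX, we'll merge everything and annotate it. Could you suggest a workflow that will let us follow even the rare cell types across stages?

Settle which barcodes are cells before you merge. CellRanger v7 commonly returns more pupal leg cells than loading predicts, and in some libraries the low-UMI surplus lifts SoupX's estimate. Excess subtraction at one stage could then distort your developmental trends.

1. For each library, estimate contamination from the default calls and from the 9,000, 11,000 and 13,000 barcodes with the most UMIs. Leave consistently low libraries uncapped. For consistently high ones, look into real contamination or marker choice.
2. Where the estimate declines to a steady value, look for distinct markers among the dropped barcodes. These could be RNA-poor cells that your atlas needs, so if you find markers, first try keeping the barcodes and estimating from confident cells.
3. If you find none, rerun with `--force-cells=10800`. Loosen the cap if the log-UMI histogram loses its low peak entirely.
4. Run SoupX, then remove the leftover peak at each library's own trough. Discarding cells below 450 genes or above 10% mitochondrial reads is a workable final filter.

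Integrate and annotate those six filtered matrices.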